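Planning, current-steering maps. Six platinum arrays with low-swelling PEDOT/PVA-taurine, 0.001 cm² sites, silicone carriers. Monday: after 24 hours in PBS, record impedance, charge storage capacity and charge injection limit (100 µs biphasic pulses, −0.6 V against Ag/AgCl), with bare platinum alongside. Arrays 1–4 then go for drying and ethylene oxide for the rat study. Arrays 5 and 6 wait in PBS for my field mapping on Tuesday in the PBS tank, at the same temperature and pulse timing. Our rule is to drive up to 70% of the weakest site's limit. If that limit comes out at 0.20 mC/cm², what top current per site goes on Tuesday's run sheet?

A limit of 0.20 mC/cm² over 0.001 cm² is 0.20 µC per phase. Delivered in a 100 µs phase, that is 2.0 mA, and 70% of it is 1.4 mA. The question is whether Monday's limit still describes the electrodes I will be driving on Tuesday.

Drying and ethylene oxide could collapse the hydrogel or alter its contact with the platinum, and tissue would generally allow less charge than saline. But those things happen to arrays 1–4. Mine stay wet and return to the same electrolyte, temperature and pulse timing. If the weakest site happens to be on one of the rat arrays, my figure is simply a little more conservative.

Could the coating change during another night in PBS? Water uptake and loss of loose material should occur mostly during the first 24 hours, before I measure. This formulation swells little, so I have no reason to expect it to lift at the silicone edge or change area appreciably. It would have to lose nearly a third of its injection capacity while sitting unstimulated to use up my margin, which is implausible.

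Steering does differ from testing one site at a time, because neighbouring fields overlap. That adds to the voltage dropped through the solution, whereas the −0.6 V criterion concerns polarisation at the interface, governed mainly by the charge passing through each site. Splitting a current among sites lowers each one's share, and a per-site ceiling applies equally to any site serving as a return. Nor should the stimulator struggle. A disc this size has an access resistance of roughly a kilohm in PBS, so even a bipolar pair needs only a few volts.

I am confident the measurement carries over without repeating it. Tuesday's run sheet will say a maximum of 1.4 mA per site at 100 µs per phase, which is 0.14 µC per phase, or 0.14 mC/cm².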